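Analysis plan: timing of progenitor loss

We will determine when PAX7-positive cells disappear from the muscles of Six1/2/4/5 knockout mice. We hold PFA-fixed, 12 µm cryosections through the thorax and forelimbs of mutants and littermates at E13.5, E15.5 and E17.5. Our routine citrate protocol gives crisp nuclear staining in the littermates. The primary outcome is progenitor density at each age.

A count taken straight from the routine stain could date the loss too early. These deletions may reduce PAX7 per cell, hiding surviving progenitors under conditions that suit controls.

Before counting, we will therefore test citrate alone, acetone alone and both on adjacent sections of the youngest mutant back muscle, each with a no-primary control. Acetone treatment will last 10 minutes at −20°C, followed by 10 minutes of air-drying before blocking. Its benefit has only limited, qualitative support. The treatment giving the clearest specific nuclear signal in mutants will be used for all fetuses. Forelimbs cannot test sensitivity, because these mutants lack limb muscle.

For each fetus, we will divide positive nuclei by myosin-positive area. Intensity will be reported separately and compared only under identical processing. MYOD and myogenin staining will help assess whether cells have differentiated or merely lost PAX7.

We will interpret a zero as absence only if the same protocol detects mutant progenitors at another age or site and the independent markers agree. Otherwise, we will write "not detected under these conditions."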